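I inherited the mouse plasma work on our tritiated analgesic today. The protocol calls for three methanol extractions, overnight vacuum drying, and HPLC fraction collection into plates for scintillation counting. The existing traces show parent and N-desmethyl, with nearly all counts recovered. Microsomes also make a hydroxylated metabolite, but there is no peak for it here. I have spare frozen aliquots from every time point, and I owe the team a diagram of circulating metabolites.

A diagram copied from these traces could omit a real metabolite and exaggerate N-desmethyl. If the hydroxylated compound decomposes into N-desmethyl during preparation, I still recover its tritium, whatever detector I use.

I'll give the spare aliquots one cold precipitation, omit drying, and immediately compare them with the processed extracts by high-resolution LC-MS, normalizing to parent. If parent plus 15.995 Da appears only in the spares, with matching retention and fragments, I'll draw it as circulating but unquantified and mark N-desmethyl as possibly containing both.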